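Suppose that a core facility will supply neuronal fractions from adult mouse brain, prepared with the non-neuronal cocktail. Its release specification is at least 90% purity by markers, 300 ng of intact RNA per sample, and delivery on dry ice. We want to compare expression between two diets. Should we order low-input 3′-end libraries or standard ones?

Material obtained by depletion is whatever remains, so the method guarantees neither its identity nor its amount. Results with this cocktail vary between laboratories, and both need checking. Endothelium may persist and call for CD31 beads, or oligodendrocytes for a trial of anti-O4 depletion. Recovery may be just 24,000 cells or so, which makes low-input libraries look prudent.

Their advantage, however, arises when RNA falls below the roughly 100 ng that standard preparation needs. Here the facility checks purity and yield before release, and every sample we receive will hold three times that amount. There is no shortage to compensate for, so we order standard libraries for both diet groups.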